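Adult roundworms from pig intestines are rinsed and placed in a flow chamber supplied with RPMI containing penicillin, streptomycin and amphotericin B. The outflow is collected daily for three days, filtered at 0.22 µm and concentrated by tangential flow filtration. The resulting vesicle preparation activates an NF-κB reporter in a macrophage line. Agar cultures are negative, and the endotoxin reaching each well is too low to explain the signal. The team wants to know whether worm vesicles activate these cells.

1. Can the signal be assigned to the vesicles yet?

No, because mycoplasma carried in with the worms could activate the reporter through TLR2. It can outlast rinsing and these drugs, cross the filter and become concentrated with vesicles. It generally fails to grow on ordinary agar and lacks the lipopolysaccharide that endotoxin assays detect.

2. How should the next run differ?

Keep the three drugs and add ciprofloxacin. Use 10 µg/mL in warm saline for seven fresh washes, four lasting 15 minutes and three lasting an hour. Then maintain 5 µg/mL in the feed for the entire run. Give each day's outflow a dedicated mycoplasma test and an agar check, and require both to be negative before pooling. PCR on stored outflow can assess the earlier run.

3. Does adding ciprofloxacin settle the matter?

It does not, so daily testing remains necessary. Evidence for the regimen is thin, and its effects on vesicles are uncertain. Run chambers with and without the drug, comparing mycoplasma status, worm motility and reporter activity, and include processed outflow from a worm-free chamber.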